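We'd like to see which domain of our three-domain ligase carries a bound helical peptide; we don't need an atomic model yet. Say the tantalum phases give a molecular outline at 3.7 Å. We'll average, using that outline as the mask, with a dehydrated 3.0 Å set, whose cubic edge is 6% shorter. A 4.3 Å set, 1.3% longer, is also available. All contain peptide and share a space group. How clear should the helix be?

It may be invisible, along with much of the protein. You are treating a considerably contracted sample as a sharper copy of the original. When contraction rearranges a sample's parts, adding the two together puts one copy's features over the other's gaps, and small features are easily lost.

Your peptide will travel with whichever domain holds it. If that domain turns during dehydration, a single operator will superimpose the helix on solvent or unrelated protein. You could then assign the wrong site, or decide that nothing is bound. I can't predict which domain would move, and such motion is only the probable reason that shrunken partners fail.

Your prospects are better if you average with the 4.3 Å set first, since its cell is nearest. Improve the starting map by density modification, mask generously around tentative helices, and refine the operator from near identity. That should help you assign domains, though one may stay poor. Next, place each domain's averaged density independently in the 3.0 Å data by molecular replacement. Combine the solutions for phasing, and look for the peptide once the domains are interpretable.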